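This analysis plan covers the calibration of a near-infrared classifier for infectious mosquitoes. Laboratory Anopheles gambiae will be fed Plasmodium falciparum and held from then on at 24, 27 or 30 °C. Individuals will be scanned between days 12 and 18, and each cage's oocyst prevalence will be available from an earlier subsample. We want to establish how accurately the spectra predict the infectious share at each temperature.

Reference values arise from dissection, and midguts record only established infection. In one laboratory pairing of these species, almost all oocyst-positive survivors develop gland sporozoites at moderate temperatures, but only about one in seven does at a sustained 30 °C. Calibrating against oocysts could therefore teach the classifier a severalfold overestimate.

We will dissect each scanned mosquito's salivary glands. Conversion will be estimated separately at each temperature as plateau gland prevalence divided by oocyst prevalence, with sampling extended if positives are still rising. Gland status will be the training and validation label.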